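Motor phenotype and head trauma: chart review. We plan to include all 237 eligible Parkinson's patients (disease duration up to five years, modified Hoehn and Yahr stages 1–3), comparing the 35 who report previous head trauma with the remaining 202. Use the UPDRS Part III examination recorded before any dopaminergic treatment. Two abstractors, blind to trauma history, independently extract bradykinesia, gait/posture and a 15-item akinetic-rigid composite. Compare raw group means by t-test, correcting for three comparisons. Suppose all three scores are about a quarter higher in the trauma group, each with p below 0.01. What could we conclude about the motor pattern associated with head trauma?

Let's picture two patients with exactly the same kind of Parkinson's, one further along. That patient scores higher on bradykinesia, gait and the composite, which is just the result we're imagining. The composite also shares items with the other scores, so we have three overlapping readings of severity.

How much imbalance would we need? On a score of roughly 16, a quarter is four points, which might be a year or two of untreated progression, or a shift towards bilateral disease. Our window of five years and stages 1 to 3 easily allows that. Pretreatment examinations remove drug effects, but they don't equalise progression, and small p-values can't distinguish severity from pattern.

To see a pattern, we need something to contrast these scores with. If tremor is also a quarter higher, we have generally worse disease. If tremor is flat or lower at comparable overall severity, we have evidence of an akinetic-rigid shift.

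So we could conclude that patients reporting trauma were more impaired on these measures, but not that they have a distinct motor phenotype. We should also extract tremor and total Part III, then compare the balance of tremor and akinetic-rigid signs, matching or adjusting for age, duration at examination and overall severity.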